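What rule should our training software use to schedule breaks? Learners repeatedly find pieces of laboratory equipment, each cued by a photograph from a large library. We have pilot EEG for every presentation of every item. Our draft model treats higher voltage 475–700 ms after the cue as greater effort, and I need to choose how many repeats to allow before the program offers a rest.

Photographic cues can evoke a frontocentral negativity that subsides with repetition, so voltage rises while searching gets easier. Your model could therefore prescribe rest as learners improve.

Before choosing a limit, average across repeats with an averaged-mastoid reference, examine Fz, Cz and Pz, and map 475–700 ms. If sustained frontocentral negativity dominates, use the signed Cz mean and code increases as a smaller slow wave. Keep the N2 (200–250 ms) and N400 (350–450 ms) as separate variables.

This wave is not an established effort gauge, so validate any break rule against errors and response times.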